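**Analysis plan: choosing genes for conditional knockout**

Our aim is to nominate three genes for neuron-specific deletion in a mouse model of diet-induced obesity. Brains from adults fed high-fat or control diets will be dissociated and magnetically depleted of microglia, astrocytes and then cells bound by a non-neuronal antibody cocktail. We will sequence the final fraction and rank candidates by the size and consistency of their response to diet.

Ranking will await purity checks, since residual endothelium or oligodendrocytes could make us delete genes that neurons barely express. Pilot RT-qPCR will compare Pecam1, Cldn5 and Olig2 with Map2. Endothelial carryover will prompt adding 10 µL of CD31 MicroBeads at the anti-biotin step, while oligodendrocyte carryover will prompt trying anti-O4 depletion before the cocktail. Because success varies between laboratories, we will verify either change on a split suspension. We will also measure recovery and, if RNA falls below about 100 ng, use one low-input library method for both diets.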